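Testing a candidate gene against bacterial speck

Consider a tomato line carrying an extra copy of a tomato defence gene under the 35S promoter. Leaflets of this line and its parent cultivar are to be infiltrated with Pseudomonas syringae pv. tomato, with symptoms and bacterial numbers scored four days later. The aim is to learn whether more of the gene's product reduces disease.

Healthy leaflets cannot establish overexpression during disease. In Arabidopsis, 35S output can fall, stay level or rise about a day after Pseudomonas infiltration, and findings vary between laboratories without explanation. Tomato therefore needs its own check.

Sample infected and mock-treated leaflets from at least three plants per genotype and treatment, at 14 to 20 hours and on day four. Run RT-qPCR on a region common to the native and introduced copies, using reference transcripts unaffected by infection. Count unchanged disease against the candidate only if the infected line clearly out-expresses its infected parent.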